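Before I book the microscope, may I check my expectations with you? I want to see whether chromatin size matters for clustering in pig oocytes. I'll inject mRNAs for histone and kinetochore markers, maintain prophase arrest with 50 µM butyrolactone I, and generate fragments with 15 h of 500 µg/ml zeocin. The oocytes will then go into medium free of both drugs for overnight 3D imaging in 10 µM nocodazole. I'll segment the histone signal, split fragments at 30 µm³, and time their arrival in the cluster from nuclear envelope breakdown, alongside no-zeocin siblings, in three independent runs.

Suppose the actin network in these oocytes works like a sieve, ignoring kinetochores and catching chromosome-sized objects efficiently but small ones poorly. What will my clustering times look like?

My first thought is that the no-zeocin siblings differ in DNA damage as well as chromatin size. Damage could delay meiotic resumption or slow clustering generally. Timing from envelope breakdown removes the first effect, and large and small fragments within one oocyte share the second, along with the same arrest and nocodazole exposure. Damage would have to nearly abolish clustering to hide the contrast, which seems unlikely in oocytes that resume meiosis.

I also notice that small fragments are less likely to carry kinetochores, so size could stand in for attachment. Under your sieve assumption that contributes nothing, and your kinetochore marker lets you check by comparing similar-sized fragments with and without one. Nocodazole removes rescue by microtubules.

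Finally, I wonder whether losing dim fragments would cancel between classes. It wouldn't, but it would mostly remove the smallest stragglers and understate the difference. I would assign sizes before fragments merge and retain non-arrivals as censored observations.

So I expect fragments above 30 µm³ to cluster at about the same time as intact sibling chromosomes, and smaller ones to arrive later, more variably or never. At matched size and starting distance, kinetochores should make no difference. The transition will probably be gradual, since 30 µm³ need not match the mesh, so I would also plot arrival against volume.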